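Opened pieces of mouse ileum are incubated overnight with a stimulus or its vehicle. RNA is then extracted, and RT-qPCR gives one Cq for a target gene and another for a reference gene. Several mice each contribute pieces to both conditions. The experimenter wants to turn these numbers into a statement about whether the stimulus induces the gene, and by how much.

Begin with the source of the RNA. Each piece enters culture whole, but sheds villi overnight, along with their epithelial and immune cells. By morning the well holds two compartments: loose villi and residual wall.

Suppose the villi respond F-fold and the wall does not respond. Extracting only the piece then gives a fold change near 1, however large F is. Yield and reference Cq look normal because the wall provides both.

Now suppose everything is extracted together. If villi contribute a share w of baseline target transcripts, and the reference is stable, the measured change is approximately wF + (1 − w), or 1 + w(F − 1). With hypothetical values of F = 7 and w = 0.05, that is only 1.3. It follows that the villi must be both recovered and measured separately.

F can also be larger in villi from pieces bearing a Peyer's patch, so comparisons must be matched. These requirements give the procedure.

1. Sort 1-cm pieces by patch status, and pair stimulus with vehicle within each type and mouse.
2. At harvest, chill the plate, remove each piece, and rinse it gently in cold PBS.
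3. Collect the medium with a wide-bore tip, adding the tissue rinse and a rinse of the well.
4. Centrifuge at about 500 × g for five minutes at 4 °C.
5. Lyse the pellet at once, and homogenize the wall in another tube.
6. For each compartment and piece type, compute ΔCq = Cq(target) − Cq(reference) and fold change = 2^−(stimulus ΔCq − vehicle ΔCq). Mice are the replicates.

The spin is an unvalidated starting point, so confirm villi in the pellet microscopically and spin longer if fragments stay suspended. Compare pellet RNA yield and integrity between conditions, since treatment could change shedding or survival. Finally, the derivation assumed that villi are the responders. Other stimuli may act mainly on patches, so measure every compartment for each new stimulus.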